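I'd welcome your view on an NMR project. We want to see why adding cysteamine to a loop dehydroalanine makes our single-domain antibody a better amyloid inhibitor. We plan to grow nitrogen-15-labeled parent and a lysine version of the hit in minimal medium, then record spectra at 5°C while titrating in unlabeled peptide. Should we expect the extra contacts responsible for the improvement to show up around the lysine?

Notice that the activity belongs to one sample and the spectra will belong to another, prepared differently. A model compound can explain an effect only if it retains the cause, and the cause may be something the original preparation introduced unintentionally.

In your hit, elimination and addition leave a mixture of configurations at the alpha carbon. The labeled mutant will have just the natural one. If the D epimer does the work, or the reactions rearrange the loop, the relevant contacts could be missing from your tube. Both ideas are conjectures, but you risk seeing parent-like shifts and wrongly announcing that the improvement involves no new contacts.

So I wouldn't expect to see them. Lysine can fail to confer a cysteamine adduct's extra activity, even after exposure to the same reactions, though this rests on one antibody site. Using unlabeled material first, compare inhibition by parent, adduct, mutant and chemically treated mutant across one dilution series. Unless the mutant matches the adduct's potency and kinetic mechanism, spend the isotope on the cysteine precursor. Modify it, follow conversion by LC-MS, and reassay that labeled batch before recording spectra.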